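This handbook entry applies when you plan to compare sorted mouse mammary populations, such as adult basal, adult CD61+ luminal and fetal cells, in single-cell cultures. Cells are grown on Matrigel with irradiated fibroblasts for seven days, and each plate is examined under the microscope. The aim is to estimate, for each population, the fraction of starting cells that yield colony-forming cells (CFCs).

1. Score pilot wells from each population on day 7. Each needs checking because inspection overlooks about half of CFC-containing luminal wells, yet few basal or fetal ones, making luminal cells look falsely poor.
2. Harvest every pilot well into its own tube. Include the empty-looking ones, since they hold the missed CFCs. Apply 5 mg/ml dispase for 60–90 minutes at 37°C, then 0.25% trypsin/EDTA for 3–4 minutes, and triturate.
3. Seed adherent cultures with irradiated fibroblasts in mammary colony medium containing serum and EGF. Combine 5% oxygen with 10 µM Y-27632, which in direct assays detects more basal and fetal CFCs than 20% oxygen without inhibitor.
4. Count colonies after 6–7 days. Divide positive wells by assayed wells, noting single-colony wells because these could reflect undivided founders.
5. List dilution-corrected CFCs per positive clone separately. Outputs vary widely, so show medians and distributions.
6. Compare the readouts well by well. Use inspection if they agree closely in all populations, and replating if the misses change the comparison. Without a pilot, report only visible organoid formation.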